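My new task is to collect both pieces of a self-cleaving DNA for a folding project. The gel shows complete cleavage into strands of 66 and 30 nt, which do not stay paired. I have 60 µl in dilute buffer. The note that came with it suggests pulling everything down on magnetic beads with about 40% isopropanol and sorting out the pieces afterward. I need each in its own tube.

Following that note would send nearly all my 30-mer into the waste. At 7.5% PEG and around 40% isopropanol, the 66-mer binds well, but a 30-mer needs about 53% just to reach half recovery. I can use that gap to separate them.

With original sample volume X and isopropanol percentage Q, my total is V = X/(0.625 − Q/100). I need 0.375V of beads in 20% PEG and 2.5 M NaCl, and QV/100 of pure isopropanol.

First I will use 44%, adding 122 µl of beads and 143 µl of isopropanol. This should collect almost all the long strand and little of the short one. That matters because any long strand I miss will contaminate the next fraction.

Then I will bring the saved supernatant to 54.5%. Using the original 60 µl gives a 750 µl total, so I add another 159 µl of beads and 266 µl of isopropanol. I expect a little over half of the short strand back.

Our beads may behave differently, so I will rehearse with each length alone and check both final fractions on a gel.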